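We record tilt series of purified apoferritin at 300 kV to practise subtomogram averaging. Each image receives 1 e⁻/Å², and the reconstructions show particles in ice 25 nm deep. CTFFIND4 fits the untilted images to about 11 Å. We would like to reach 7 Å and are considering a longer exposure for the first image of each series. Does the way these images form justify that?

Give the first image more dose, starting with about 3 e⁻/Å².

To see why, consider how Thon rings arise. Neglecting spherical aberration and amplitude contrast, a layer at defocus z contributes power proportional to sin²(πλz/d²), where λ is the electron wavelength and d is the resolution. Averaging layers through a thickness t multiplies the ring amplitude by sin(x)/x, with x = πλt/d². The rings first vanish at d = √(λt).

With λ = 0.0197 Å, a 250 nm cellular lamella reaches that zero near 7 Å, whatever the exposure. This plausibly explains why extra dose on lamellae raises the confidence score while barely extending the fit, and why thinner milling is the change to try there.

Your ice, however, is 250 Å deep. At d = 7 Å, x is about 0.32, so 98% of the ring amplitude survives. Those rings compete with shot noise, and their height relative to that background grows roughly in proportion to dose. Lengthen the exposure, count it in your total budget, and refit to confirm that the rings extend further.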